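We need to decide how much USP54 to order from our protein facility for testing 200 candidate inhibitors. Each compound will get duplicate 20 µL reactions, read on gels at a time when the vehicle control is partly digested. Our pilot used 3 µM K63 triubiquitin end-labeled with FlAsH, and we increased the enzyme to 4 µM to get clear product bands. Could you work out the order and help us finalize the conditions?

An order scaled from this pilot would probably be too large, and it would commit you to ranking compounds against an already hindered enzyme. FlAsH impairs USP54, so your increase to 4 µM may have been compensating for the label. Excess enzyme also blurs differences among potent inhibitors. The size of the dye's effect is uncertain, so replace the substrate before calculating anything.

1. Establish the enzyme requirement on unlabeled trimer. Begin with 300 nM USP54 and 3 µM chains in PBS with 5 mM DTT at room temperature, following cleavage by Coomassie for 1–60 minutes.
2. Prepare an acceptor ubiquitin with a short, single-cysteine tail in place of its final glycine. Incubate a tenfold excess with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the dimer is used up, collect the trimer by cation exchange.
3. Add 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. After one hour at room temperature, stop with 5 mM DTT and clean up by dialysis and size exclusion.
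4. Digest TAMRA and unlabeled chains in parallel, judging both by Coomassie. Your order depends on this check. If the labeled material is slower, locate the cause using tagged chains without dye and plain chains spiked with free dye.
5. When the rates agree, run a time course with your compound vehicle and fit the intact fraction to exp(−k_obs·t). Choose an early endpoint. For example, about 30% is cleaved at t = 0.36/k_obs.
6. Multiply the validated concentration by the total reaction volume. Your 400 reactions total 8 mL, which requires 2.4 nmol if 300 nM proves suitable, against 32 nmol at the pilot concentration. Add an allowance for controls, pipetting losses and retesting.

If the facility needs a figure this week, step 1 will supply a provisional one while the new chains are being made.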